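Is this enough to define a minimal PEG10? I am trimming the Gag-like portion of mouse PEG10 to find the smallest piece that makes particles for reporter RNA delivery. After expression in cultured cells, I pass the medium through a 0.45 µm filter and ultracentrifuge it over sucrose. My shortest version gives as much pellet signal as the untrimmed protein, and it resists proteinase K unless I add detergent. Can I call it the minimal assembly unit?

Not yet. You have shown that the fragment is exported, sediments and is probably enclosed by membrane. A clump of misassembled protein inside an ordinary vesicle could meet all three tests, however bright the band.

What you are missing is electron microscopy. Prepare cells expressing the short version, untrimmed PEG10 and vector alone in several independent transfections, and fix them when you collect the medium. In thin sections, search the cytoplasm, plasma membrane and extracellular space. Let the untrimmed sample define a proper particle, and use the vector sample to recognize background vesicles. If your fragment shows no shells, image its pellet before deciding, because uncommon particles are easily missed in sections.

Keep the blots, and report 100 × (short pellet/lysate) / (untrimmed pellet/lysate) as relative release of sedimentable protein. Claim assembly only if shells accompany that signal. If you see just patches or clumps, the removed region is needed under your conditions, possibly only for folding.

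I am extrapolating from thin evidence on retroviral Gag, so let your own images determine whether PEG10 behaves this way.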